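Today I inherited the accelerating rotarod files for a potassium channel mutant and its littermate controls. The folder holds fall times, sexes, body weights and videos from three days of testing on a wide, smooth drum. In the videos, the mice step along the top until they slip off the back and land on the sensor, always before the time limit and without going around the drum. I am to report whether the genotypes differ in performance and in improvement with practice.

Before using fall times, I should consider what they contain. They become ambiguous when mice grab the rod and ride through full rotations, because the clock then covers both walking and hanging on. Groups can differ in either period, and I would need the first-rotation time and a rotation count to tell which.

These animals go straight from stepping to falling. With no passive rotations, walking time equals total time and nothing is left over. Splitting the trials would just give me the same column twice, so ordinary latency to fall is the right endpoint.

I will fit it by genotype, sex and trial, accounting for repeated measurements on each mouse. The genotype difference and its confidence interval will answer the performance question. For practice effects, I will plot the curves and examine the genotype-by-trial interaction. No run reached the cutoff, so I have no need for a faster ramp. I will make my usual check on body weight and write up the comparison from the existing spreadsheet.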